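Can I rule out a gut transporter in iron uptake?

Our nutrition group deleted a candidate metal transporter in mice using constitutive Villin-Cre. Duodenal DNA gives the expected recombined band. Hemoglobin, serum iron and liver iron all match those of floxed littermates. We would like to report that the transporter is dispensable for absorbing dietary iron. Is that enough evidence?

Not yet. The band proves that some cells recombined, while your iron measurements reflect the entire absorbing surface. Leftover normal patches might supply all the iron a mouse needs.

Look up which driver you used. For floxed Lsd1, Tg(Vil1-cre)20Syr can leave up to about two-fifths of the epithelium intact and the animal outwardly healthy, whereas full deletion by JAX 021504 stunts weight gain and causes diarrhea. Rescue by patches is an inference, and findings vary among labs, so test your own allele.

Immunostain the transporter in Swiss rolls of all three small intestinal segments and colon from several mutants. Floxed littermates will show where signal belongs. Calculate positive crypts over total crypts scored for every animal and segment, scoring crypt-villus units if the protein appears only on villi.

No safe level of escape is known, so require almost none. If patches recur, rebreed with another driver, such as 021504, and validate it before expanding and again when you collect livers. Normal iron in mosaic mice means only that partial loss is tolerated.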